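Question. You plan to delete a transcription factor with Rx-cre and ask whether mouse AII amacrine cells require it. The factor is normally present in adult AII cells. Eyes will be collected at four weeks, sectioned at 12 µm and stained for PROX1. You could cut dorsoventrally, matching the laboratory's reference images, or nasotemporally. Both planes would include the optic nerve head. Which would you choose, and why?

Model answer. Either count assumes that a genetic tool has worked in every cell sampled. Where its coverage is incomplete, the missed cells behave normally and the effect looks too small. Labelling tools have gaps too: human neurons grafted into mouse brain can switch off their fluorescent marker, so recording only glowing cells may understate the graft's maturity.

Here, progenitors that escape recombination can still produce AII cells, making a required factor seem partly optional. Where they lie has to be learned by observation. On limited evidence, Rx-cre deletes completely in nasal retina and patchily elsewhere, so dorsoventral sections miss the best-deleted tissue.

I would cut nasotemporally, marking orientation before removing each eye and recording left or right. After confirming the deletion pattern in wholemounts stained for the factor, I would compare nasal fields with controls at matching eccentricity and report temporal fields separately. Finally, I would co-stain the remaining AII cells for the factor. Positive cells escaped deletion, whereas negative cells can persist without it.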